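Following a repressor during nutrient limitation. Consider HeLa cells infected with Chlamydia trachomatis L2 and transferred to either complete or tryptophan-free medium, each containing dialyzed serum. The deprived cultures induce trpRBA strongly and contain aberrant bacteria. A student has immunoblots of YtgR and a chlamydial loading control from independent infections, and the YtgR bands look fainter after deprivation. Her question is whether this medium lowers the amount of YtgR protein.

Medium withdrawal becomes misleading when an unchanged 3′:5′ RNA ratio is taken to mean that starvation cannot cause transcript polarity. Bacteria can induce trpRBA and enter persistence without polarizing ytgCR, so such a claim needs indolmycin or interferon-gamma and a positive control for polarity.

The student, however, is measuring protein abundance. Withdrawal is adequate for lowering YtgR, and her existing comparison answers her question.

She should choose exposures within the linear range of detection, subtract local background, and divide each YtgR signal by the chlamydial loading signal in the same lane. A bacterial reference that is stable under the treatment is appropriate because deprived cultures contain less chlamydial material, which a host protein would not reveal. She then divides each normalized deprived value by its matched fed value and summarizes the fold change, with its uncertainty, across infections.

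A reproducible value below one supports the conclusion that tryptophan-free medium reduces YtgR. No harsher treatment is required. The result describes protein abundance and leaves the mechanism open.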